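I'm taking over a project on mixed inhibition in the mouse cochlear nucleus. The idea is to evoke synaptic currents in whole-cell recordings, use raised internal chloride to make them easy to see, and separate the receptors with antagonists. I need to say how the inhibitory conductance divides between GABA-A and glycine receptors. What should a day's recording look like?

Two currents carried by chloride need not reverse together, even in one dialysed neuron. In this nucleus, GABA-A can turn around 10–15 mV below glycine and as far as about 30 mV below the value I'd calculate. An unlucky holding potential would make a real input nearly invisible.

Since other groups' results are mixed, my first task is to find both reversals in around five cells of each type. I also need blocker-free recordings of matching duration, so that I don't mistake drift for a gap.

I'll sample −107 to +13 mV in shuffled 10 mV steps, first in control and then in 2 µM strychnine, with 10 µM gabazine added last to verify the remainder. Subtraction estimates glycine. After voltage corrections, zero crossings give reversals and slopes at −60 mV give conductances.

That costs about nine minutes per condition, for a gain in accuracy that remains unmeasured here. If the reversals clearly coincide, I'll switch to one voltage well away from them. Otherwise, every cell gets the full series.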